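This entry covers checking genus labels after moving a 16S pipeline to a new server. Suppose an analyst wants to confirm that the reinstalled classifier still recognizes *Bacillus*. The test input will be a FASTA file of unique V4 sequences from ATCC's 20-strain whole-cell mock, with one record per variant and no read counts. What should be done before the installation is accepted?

Identify the *Bacillus* records independently by aligning the file against the supplier's reference sequences for that strain. They provide the answer key. Then run the classifier with its usual settings and compare the genus assigned to each of those records with the key.

If the labels stop at family level, check the confidence cutoff and confirm that the intended classifier file was copied over. If they are missing or wrong, check sequence orientation, primer trimming and the taxonomy version. Correct the fault and rerun the same input.

This mock does need extra care when its read proportions are used to choose an extraction kit. *Bacillus* is strongly overrepresented across kits in a minimum of one lot, which is why such comparisons should include cells from a second supplier. The file here holds no proportions, and a variant has the same sequence whether it was rare or dominant. Use the single mock, and accept the installation's *Bacillus* calls once they agree with the key.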